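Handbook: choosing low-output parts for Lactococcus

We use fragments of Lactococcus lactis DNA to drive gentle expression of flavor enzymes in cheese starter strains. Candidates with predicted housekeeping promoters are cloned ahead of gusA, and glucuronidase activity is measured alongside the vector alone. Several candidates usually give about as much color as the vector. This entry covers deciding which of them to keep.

1. Label these candidates "unresolved." Cloned DNA can reduce background, so a working promoter may only bring the signal back to vector level, however often you measure it.
2. Make a copy of each fragment with all candidate −10 boxes disabled by single substitutions. Keeping everything else identical reveals that fragment's own background.
3. Grow and assay each pair together, so that conditions match.
4. Score activity as original minus disabled copy, and keep parts with reproducibly positive scores. Subtracting the vector could discard the very parts you want.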